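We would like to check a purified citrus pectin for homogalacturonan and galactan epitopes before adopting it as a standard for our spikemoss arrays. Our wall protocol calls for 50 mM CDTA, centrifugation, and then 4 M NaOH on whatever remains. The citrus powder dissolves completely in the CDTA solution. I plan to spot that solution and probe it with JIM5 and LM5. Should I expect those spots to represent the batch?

Yes, you should. CDTA spots mislead when pectin stays behind in an insoluble wall. That happens in spikemoss, where most JIM5, LM5 and LM6 signal can appear in the later NaOH extract, so those samples need both extracts probed. Your powder dissolves completely, leaving nothing for alkali to release.

Expect JIM5 binding to depend on the batch's methyl-esterification, and LM5 binding on how much galactan survived its manufacture. Spot a dilution series of the CDTA solution beside a solvent blank, and skip the NaOH step for this standard.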